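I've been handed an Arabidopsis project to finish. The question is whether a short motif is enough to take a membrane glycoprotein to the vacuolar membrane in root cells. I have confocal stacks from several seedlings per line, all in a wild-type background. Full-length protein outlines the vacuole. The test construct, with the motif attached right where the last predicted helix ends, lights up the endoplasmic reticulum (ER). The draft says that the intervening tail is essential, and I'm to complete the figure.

The motif starts right where the helix ends, and that catches my eye. Lysines or arginines usually sit there and help seat the helix, following the positive-inside rule. If we removed them, the protein could be stuck with a perfectly good motif. I'll mark the helix boundary and check what was deleted. If a basic residue went, the draft should say that sufficiency is inconclusive and name that loss as a possible cause.

My main job is then a set of four constructs: the bare truncation, one with the motif, one with the native basic residue, and one with both. ER exit might need the pair, so failure of either alone tells me little. Rescue only with both would point to masking by the junction. A fifth, with a neutral residue before the motif, will separate charge from spacing.

Putting back the whole tail wouldn't tell me which piece mattered, so any amphipathic helix or lipid anchor gets its own construct. I'll use a small tag at the opposite terminus and immunostain, since a fluorescent protein at the cut could stabilize it and hide retention.

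For scoring, I'll subtract background, divide vacuolar membrane signal by whole-cell signal, and average within each seedling. I need full-length, untargeted and ER-resident references. Beating the ER reference supports escape, but I can't claim targeting unless I also beat the untargeted one.

The ER lies close to other membranes in these cells, so I'll check endoglycosidase H resistance too, with PNGase F as the deglycosylated control. Some plant complex glycans resist PNGase F, so I'll validate both digests on full-length protein first.

Finally, I'll repeat in the null mutant and remeasure every reference, because native protein may be helping the truncation along.

I know of support from only one animal receptor, with partial rescue and anchoring inferred from localization. These constructs will show whether it carries over to roots.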